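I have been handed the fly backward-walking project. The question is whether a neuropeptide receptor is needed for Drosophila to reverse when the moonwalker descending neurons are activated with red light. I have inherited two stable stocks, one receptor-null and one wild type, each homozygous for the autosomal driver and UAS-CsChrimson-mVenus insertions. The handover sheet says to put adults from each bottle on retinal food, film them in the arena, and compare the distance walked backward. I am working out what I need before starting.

I would be reading a short reversal as weak signaling, but a badly developed neuron could give the same result. In worms, the channelrhodopsin transgene wzIs30 disrupts development of the HSN neurons in some homozygotes, whereas heterozygotes look normal and still respond. Having the same insertions in both my stocks protects me only if the receptor mutant is no more vulnerable than the wild type, and I do not know that.

The worm evidence is qualitative, and these fly insertions may be harmless at two copies. I will check before choosing a dose.

1. I need four genotyped parental stocks in a matched background: mutant and wild type, each with homozygous insertions and with none.
2. I will mate transgenic mutant males to virgin mutant females lacking the insertions. Their offspring will remain receptor-null but carry one copy of each insertion. The equivalent wild-type cross will supply controls.
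3. I will use daughters of matched age and confirm mVenus expression. Because it comes from the father, it verifies the cross.
4. I will image cell bodies, descending axons and terminals in both genotypes at both doses, with the samples coded. I will also compare unstimulated walking. Any later rescue line gets the same inspection.
5. Unless two copies prove harmless in both backgrounds, I will assay heterozygotes, after confirming that one copy makes the controls reverse reliably.
6. I will give all groups identical retinal feeding and illumination, include flies without retinal, and record backward distance, latency and the fraction that never reverse.
7. I will repeat the crosses for each experiment, since interbreeding the offspring would regenerate homozygotes.

I will not just discard poor walkers, because the mutation itself might cause poor walking and I would bias the comparison. If the mutant neurons look abnormal even at one copy, I cannot attribute reduced reversal to signaling alone.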